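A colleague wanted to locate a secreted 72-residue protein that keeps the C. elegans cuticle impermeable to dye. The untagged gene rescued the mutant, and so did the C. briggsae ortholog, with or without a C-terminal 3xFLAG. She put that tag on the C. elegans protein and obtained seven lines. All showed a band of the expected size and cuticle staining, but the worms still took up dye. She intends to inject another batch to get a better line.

**Review:** She should change the construct before making more lines. Repeated secretion of intact protein without rescue points to an inactive fusion, and cuticle staining shows only delivery. A tag tolerated by one small protein can abolish the activity of an interchangeable ortholog, possibly because their ends pack or are processed differently. How often this happens is unknown, so every fusion needs its own test.

She should build a shorter-tag version and one tagged after the signal peptide, while maintaining the tagged C. briggsae construct in its rescuing line. For each design she needs ln(0.05)/ln(1 − p) lines, rounded up, where p is the untagged rescue fraction. That gives an equally active fusion a 95% chance of rescuing at least once. She should quantify dye uptake against wild type, mutant and untagged complement, and recheck size and secretion.

If neither design rescues, she can image the C. briggsae fusion as a declared surrogate. She should then verify the location by blotting wild-type fractions for the untagged native protein, with compartment markers and a cell rupture control.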